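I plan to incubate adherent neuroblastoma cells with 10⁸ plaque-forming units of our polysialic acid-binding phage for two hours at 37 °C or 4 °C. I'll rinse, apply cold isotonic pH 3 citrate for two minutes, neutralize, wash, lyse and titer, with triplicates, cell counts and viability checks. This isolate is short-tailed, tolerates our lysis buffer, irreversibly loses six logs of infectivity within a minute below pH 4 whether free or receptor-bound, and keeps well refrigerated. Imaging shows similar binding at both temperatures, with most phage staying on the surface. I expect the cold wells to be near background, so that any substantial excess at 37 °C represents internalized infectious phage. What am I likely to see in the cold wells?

At 4 °C, endocytosis is essentially arrested, so bound phage should remain exposed to the citrate. Even if all 10⁸ plaque-forming units stayed in the well, a six-log loss would leave about 100. Rinsing removes most unbound phage first, so if 1% remained, for example, roughly one would survive.

Internalization would therefore give nearly empty cold wells and a higher warm titer. The same pattern could arise without uptake if the cold reduced binding or damaged the phage, but imaging shows similar binding, and the isolate keeps well refrigerated. Surface phage could also mislead if attachment protected them or neutralization revived them. However, inactivation is irreversible and applies to receptor-bound particles, so even the large surface pool should contribute very little.

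The acid must also reach that pool. An adherent, rinsed monolayer carries little residual buffer, and citrate diffuses across cellular distances in seconds. The treatment is a full pH unit below the stated threshold and lasts twice the stated time. Both groups receive the same cold solution, so any slowing of inactivation by chilling would raise both backgrounds.

The remaining risks concern recovery. Selective loss of chilled cells could lower the cold titer, but the counts and viability checks would reveal it, and the phage tolerates the lysis buffer. A brief, cold, isotonic wash should not take the interior of intact cells below pH 4. Some phage may be inactivated in endosomes or lysosomes, but that would reduce the warm signal rather than create an excess, and the claim concerns only phage that remain infectious.

The cold wells should therefore be near background, probably yielding between zero and a few tens of plaque-forming units each. The experiment can proceed as planned, with a substantial excess at 37 °C read as internalized infectious phage.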